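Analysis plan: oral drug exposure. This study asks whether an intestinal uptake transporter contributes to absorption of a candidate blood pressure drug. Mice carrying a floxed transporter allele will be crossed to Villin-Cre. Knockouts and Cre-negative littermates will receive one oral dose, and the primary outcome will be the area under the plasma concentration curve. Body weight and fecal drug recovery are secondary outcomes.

The driver will be qualified before cohort breeding, because Villin-Cre lines differ and unrecombined patches could absorb enough drug to hide an effect. Deletion PCR cannot exclude such patches. We will stain Swiss rolls of every intestinal segment from several knockouts, alongside controls, and calculate positive crypt-villus units divided by units scored wherever the transporter is normally expressed. Breeding will proceed only at values near zero. Otherwise, we will change drivers. JAX 021504 will be tried first, but that preference comes from Lsd1 and findings vary among laboratories, so our allele requires its own test.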